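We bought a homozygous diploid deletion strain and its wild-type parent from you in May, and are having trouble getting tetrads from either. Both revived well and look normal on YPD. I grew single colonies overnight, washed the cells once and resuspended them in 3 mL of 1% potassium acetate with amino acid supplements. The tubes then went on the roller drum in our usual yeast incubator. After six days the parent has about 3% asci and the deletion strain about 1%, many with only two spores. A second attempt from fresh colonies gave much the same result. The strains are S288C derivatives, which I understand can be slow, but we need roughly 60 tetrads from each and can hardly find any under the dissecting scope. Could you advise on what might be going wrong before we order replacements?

The likeliest problem is temperature, assuming your incubator is at 30 °C. S288C derivatives sporulate poorly at best and generally do better at 23 to 25 °C, especially after very rich pregrowth. Since the parent is affected too, replacements would probably behave the same way.

For your next attempt, patch both strains on fresh GNA plates (5% glucose, 3% nutrient broth, 1% yeast extract and 2% agar). Grow for a day at 30 °C, then repatch for another day. Suspend cells at an OD600 of about 1 in 2 mL of 1% potassium acetate with 0.005% zinc acetate. Add only the required supplements, which for BY4743 are uracil, histidine and leucine, at about 20 mg/L each. Roll at 23 to 25 °C and check from day five, allowing up to ten days. Around 10 to 15% asci is respectable and ample for 60 tetrads.

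A duplicate tube in your usual incubator will show whether temperature was responsible. If both remain poor, check the following:

- Crowded cultures run short of oxygen and acetate, and acetate shortage favors two-spored asci. Try half the density in a loosely capped flask filled to a tenth of its volume, with 2% acetate.
- Excess nitrogen suppresses meiosis, so avoid complete amino acid mixes and anything containing ammonium sulfate.
- Cells must respire to sporulate. Confirm growth on YP glycerol, particularly for the deletion strain, and start from a colony that grows well.

For dissection, digest with 0.5 mg/mL Zymolyase 20T in 1 M sorbitol for about ten minutes at 30 °C, then spread gently and thinly so that tetrads stay intact and are easy to spot.

If only the parent improves, the deletion itself may impair sporulation, which you can test by supplying the gene on a plasmid. If you just need haploid mutants, dissect the heterozygous diploid instead. Should the parent stay near 3%, send us the lot numbers and your counts before reordering.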